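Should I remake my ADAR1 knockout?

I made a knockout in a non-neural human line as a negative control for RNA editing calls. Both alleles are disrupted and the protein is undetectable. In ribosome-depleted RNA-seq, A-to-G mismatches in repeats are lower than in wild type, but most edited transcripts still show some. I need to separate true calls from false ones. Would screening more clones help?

Another clone would probably look similar. Complete ADAR1 loss can leave roughly half the clustered repeat signal, because ADAR2 edits many of the same transcripts, mainly within introns. Survival alone therefore shows neither a failed knockout nor a bad call.

Put the effort into deleting ADAR2 from your current clone. Then recount your wild-type clusters in all three genotypes, using E = G/(A+G) at reference adenosines wherever coverage allows. True clusters have E(double) at or below 15% of E(wild type). False ones stay about level, and intermediate ones remain undecided. Your present clone supplies the ADAR1-dependent fraction, [E(wild type) − E(single)]/[E(wild type) − E(double)].

Not every group sees a large residual, and low ADAR2 expression or mature mRNA libraries may leave much less. To find yours, call clusters independently in each knockout and compare editing-type transitions against C-to-T and G-to-A. Any excess should vanish once both enzymes are gone.

Meanwhile, reject a persistent call only if a genomic variant or misalignment explains it, and quote precision as a range.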